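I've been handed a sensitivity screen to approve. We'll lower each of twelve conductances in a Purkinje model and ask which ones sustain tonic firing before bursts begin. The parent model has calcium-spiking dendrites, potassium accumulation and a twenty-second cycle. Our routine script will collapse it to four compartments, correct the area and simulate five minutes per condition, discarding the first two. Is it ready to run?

Start-up transients would be most people's objection, but we discard about six cycles' worth of time.

I'm less comfortable that the script changes the cable between two places that can each spike. It preserves effective membrane area while losing length, and excitable regions brought close can drop one of their joint behaviours, probably because they are no longer insulated enough from each other.

I couldn't guess which behaviour from that alone, as pyramidal models can lose their bursts. For Purkinje models it is tonic firing: the soma probably pushes the dendrites past their potassium restraint from the outset. That's our readout. With a baseline tonic duration of zero, no reduction in conductance could shorten it, and I'd score important channels as irrelevant.

So it isn't ready, and piling on dendritic load won't make it so. I'll restore the length with an active cylinder between the soma and the three dendritic ones, taking 400 µm by 3 µm as a first guess. I'll compute C as original over reduced dendritic area, and multiply dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by it. The potassium accumulation coefficient starts divided by C. Then I'll tune length at our axial resistivity, updating C, until tonic firing, bursting and silence all appear, and fit accumulation to the parent's tonic duration before launching the screen.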